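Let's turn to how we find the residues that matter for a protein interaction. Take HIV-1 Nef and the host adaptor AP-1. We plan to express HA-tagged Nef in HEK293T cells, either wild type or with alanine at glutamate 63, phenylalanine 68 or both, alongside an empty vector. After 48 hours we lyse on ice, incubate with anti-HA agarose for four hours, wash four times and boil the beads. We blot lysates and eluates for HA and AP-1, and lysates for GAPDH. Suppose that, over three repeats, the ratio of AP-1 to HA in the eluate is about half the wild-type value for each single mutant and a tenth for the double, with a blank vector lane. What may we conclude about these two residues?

My first thought is that the substitutions might lower the amount of Nef, so that less AP-1 comes down simply because there is less bait. But the readout is AP-1 divided by HA in the same eluate, which already accounts for the bait recovered. With unsaturated bands, abundance could explain a tenfold fall in that ratio only through a strongly nonlinear dependence on Nef concentration. That would need a large expression difference, which the lysate HA blot would expose. The lysate AP-1 blot likewise checks the supply of prey, and the blank vector lane argues against sticking to the beads. I don't see abundance as a likely explanation.

I also wonder whether the mutants are simply misfolded. Glutamate 63 lies in the acidic cluster, and phenylalanine 68 sits just before the proline-rich segment, in the flexible stretch leading into the folded core. Two alanines there are unlikely to unfold most of the protein, and the acidic cluster is already associated with AP-1 recruitment. Local changes in conformation or positioning remain possible, but those would still be ways for the residues to support the association.

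Then I look at the arithmetic. Two independent halvings would leave a quarter, and the double mutant leaves a tenth. It is tempting to call that cooperation, but a faint band after four washes is not an equilibrium measurement, and faster dissociation could easily exaggerate the loss by that much. I would trust the ranking without deriving a coupling energy from it.

I conclude that glutamate 63 and phenylalanine 68 each contribute to Nef's association with AP-1 in this system. Neither is indispensable alone, and replacing both removes about 90% of the recovered association per unit of Nef. Whether they touch AP-1 directly, or help through local structure or a partner such as MHC-I, is a separate question for purified proteins or structural work.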